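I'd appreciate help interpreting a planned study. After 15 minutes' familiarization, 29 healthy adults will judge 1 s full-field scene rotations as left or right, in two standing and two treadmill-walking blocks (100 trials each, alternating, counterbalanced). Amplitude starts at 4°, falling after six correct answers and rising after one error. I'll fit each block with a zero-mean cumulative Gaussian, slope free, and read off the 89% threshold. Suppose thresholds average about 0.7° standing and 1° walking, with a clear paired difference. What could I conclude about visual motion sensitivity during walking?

I'll start with whether the staircase and fit target the same thing. A six-down, one-up rule settles where the chance of six successive correct answers is one half, which is about 89% correct, so the trials should collect near the level being estimated. For a zero-mean cumulative Gaussian, that threshold is about 1.23 standard deviations, giving widths of roughly 0.57° standing and 0.82° walking.

My first concern is that someone who favours left or right would have that preference absorbed into a shallower slope, inflating the threshold. How much would it take? With sensitivity unchanged, moving from 0.7° to 1° needs a bias of roughly 0.55°, about a whole standard deviation, appearing specifically during walking. That would mean choosing one side more than 80% of the time with no rotation. A more ordinary bias of 0.1–0.2° raises the threshold by only about 2–6%, and a preference shared by both conditions would not create the gap. Refitting with a free mean is an easy check, but I would expect the difference to survive.

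I also wonder about the retinal motion produced by head movement during walking. It could well be large enough to contribute, since the rotations are only about a degree. However, separating scene motion from self-generated motion is part of seeing while walking, so this is a possible mechanism for the effect. It only limits claims about its origin, such as central suppression.

I would conclude that these healthy adults are less sensitive to the direction of full-field rotation during treadmill walking, needing about 0.3°, or roughly 40%, more rotation to reach the same accuracy. The alternating, counterbalanced blocks make practice or fatigue a poor explanation. The result applies to this stimulus and task, and leaves open how much comes from retinal noise, divided attention or altered visual processing.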